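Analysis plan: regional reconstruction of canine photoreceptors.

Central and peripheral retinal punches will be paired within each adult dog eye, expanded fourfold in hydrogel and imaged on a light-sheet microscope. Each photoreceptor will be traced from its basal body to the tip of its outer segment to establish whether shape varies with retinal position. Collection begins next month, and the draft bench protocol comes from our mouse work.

Before punching, eyecups will receive 3 hours in 4% paraformaldehyde and then 24 hours in 2%. The 15-minute mouse fixation distorts canine outer segments, which neither pairing nor different optics can repair. With SDS denaturation retained (90 minutes, 95°C), expansion and ciliary protein positions should be essentially unaffected.

Because normal cilia can accompany ruined outer segments, tracing will begin only after rhodopsin and cone arrestin images have been checked against unexpanded sections from each region. Expansion will be verified separately from gel diameters, as the schedule rests on limited evidence.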